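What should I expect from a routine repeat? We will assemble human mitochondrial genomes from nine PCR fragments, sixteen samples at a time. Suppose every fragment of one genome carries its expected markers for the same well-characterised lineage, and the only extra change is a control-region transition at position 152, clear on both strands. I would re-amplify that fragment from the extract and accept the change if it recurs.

Expect it to recur, though one piece standing out from a separately prepared set does invite a question about origins. Where pieces come from different people, the exception may be the only authentic one, and repeating it leaves a foreign majority undetected.

The evidence for that is a cluster of extra or missing variants that follows fragment boundaries and suggests a second lineage. You would have nothing missing and one substitution at a hotspot that mutates independently in many lineages. Even counted as a conflict, it would score only 0.5, on a scale where investigation starts at 3.

There are no competing lineages to decide between. Run your single repeat, and if the transition is there again, record it and keep the assembly and its haplogroup.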